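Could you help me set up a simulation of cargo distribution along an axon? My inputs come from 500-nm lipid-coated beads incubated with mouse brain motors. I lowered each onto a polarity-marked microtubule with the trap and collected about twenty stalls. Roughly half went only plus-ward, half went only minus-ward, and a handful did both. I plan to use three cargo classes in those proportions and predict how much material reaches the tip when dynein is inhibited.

A simulation built on those proportions could strand half its cargo for lack of kinesin that the beads actually carry. Your twenty stalls all sampled the small surface patch facing the microtubule, so each bead has had just one trial. Measure the classes again before coding.

After recording a bead, raise it away from the track and glass, turn off the trap briefly while you watch it tumble, then recapture it and test it on the same microtubule. Allow about 45 seconds for activity. Clear stalls in opposite directions put it in the dual-motor class.

With your plus-ward share of p = 0.5, six active placements bring the chance of overlooking a motor, pⁿ + (1−p)ⁿ, to about 3%, assuming similar beads and independent placements. Then try ciliobrevin. If the minus-moving beads also hold kinesin, motion should turn plus-ward with little loss of motility.

In the model, represent motors carried and motors engaged separately. Treat the switching rate as uncertain, because coated latex may behave differently from axonal vesicles.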